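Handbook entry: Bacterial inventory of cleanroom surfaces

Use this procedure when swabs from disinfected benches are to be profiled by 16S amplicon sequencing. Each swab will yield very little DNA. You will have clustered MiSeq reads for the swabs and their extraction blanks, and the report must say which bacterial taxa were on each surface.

1. Divide one blank extract among five PCRs. Minor contaminants surface erratically, so deleting whatever the blanks contain leaves many behind.
2. Check that one dominant contaminant appears in all five, because it will be your reference.
3. Discard clusters under 50 reads and list each extraction blank's five leading contaminants. In each swab, call the highest abundance among these C. This gauges contamination within that reaction.
4. Accept taxa above C, even if blanks hold traces. Report those from 0.2 × C to C as likely only if every blank lacks them. Omit everything lower, where sporadic contaminants crowd in, although some real taxa will go too.
5. Calibrate the 0.2, which is not established across kits or for diverse communities. Scale each blank replicate to its top contaminant and cut where sporadic taxa multiply steeply. Verify on a diluted, staggered mock community, and repeat with new reagent lots.
6. Where blanks or swabs lack the reference, measure load by qPCR. Accept taxa outright only if load is substantial. Otherwise, run replicate PCRs and report only recurring taxa that controls cannot explain.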